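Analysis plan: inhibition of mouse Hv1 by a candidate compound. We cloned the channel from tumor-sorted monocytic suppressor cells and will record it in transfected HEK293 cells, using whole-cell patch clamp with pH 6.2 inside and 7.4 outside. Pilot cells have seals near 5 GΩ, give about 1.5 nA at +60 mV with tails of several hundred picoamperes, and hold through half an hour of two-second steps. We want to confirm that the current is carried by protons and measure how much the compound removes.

A hasty result would credit the compound with every fall in current, although rundown, proton depletion or a rise in internal pH can also produce one. Voltage steps and tail reversal measurements help to separate these causes, so we will use both.

Those measurements become unreliable in tiny, fragile cells with currents below about 100 pA, such as the native monocytic cells. There, leak drags apparent reversal toward zero, and a strict criterion rejects genuine recordings. Such cells call for leak-corrected ramps, with identity established by pH response and a reference blocker. Our cells, however, give nanoampere currents and survive repeated steps. A 5 GΩ seal passes only 12 pA at +60 mV, under 1% of the signal, so the standard procedure applies.

1. We will use strongly buffered solutions with impermeant ions, compensate series resistance and hold at −80 mV.
2. We will record a family of two-second steps, allowing enough time between them for internal pH to recover.
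3. We will activate the current with a modest prepulse, return to a range of voltages and interpolate where the tail changes sign.
4. We will compare reversal with E = −59 mV × (outside pH − inside pH), about −71 mV here, and repeat at a second bath pH. We will accept stable cells with near-Nernstian shifts, using tolerances fixed beforehand.
5. Back at pH 7.4, we will repeat steps to +60 mV until the baseline is steady, then apply the compound until the response plateaus.
6. We will report I(drug)/I(baseline) against time-matched vehicle controls.
7. We will repeat the reversal measurement and step family in the compound, looking for altered internal pH or gating.
8. We will apply the reference inhibitor ClGBI at 200 µM last, because it washes out slowly.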